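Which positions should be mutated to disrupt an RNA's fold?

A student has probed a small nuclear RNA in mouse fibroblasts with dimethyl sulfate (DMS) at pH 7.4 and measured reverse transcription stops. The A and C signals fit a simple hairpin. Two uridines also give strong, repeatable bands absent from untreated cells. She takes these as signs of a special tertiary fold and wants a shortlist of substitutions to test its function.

The two uridines belong to RNA made in cells, where enzymes can convert U to pseudouridine without changing the sequence read.

At low modification levels, a band's excess over background scales roughly as accessibility multiplied by intrinsic reactivity. Ordinary U has little reactivity at neutral pH because its N3 is mostly protonated. A strong band therefore suggests either unusual surroundings or a different base, and pseudouridine appears to react more readily. One intensity cannot separate these explanations. A substitution could remove a modification and produce a defect wrongly credited to folding.

She thus needs a measurement independent of the fold. CMCT modifies G, U and pseudouridine in denatured RNA that has not seen DMS. Four hours at pH 10.4 and 37 °C then strips the adducts except at pseudouridine N3. Primer extension against a minus-CMCT control locates the survivors.

It follows that she should report both bands and map them before choosing mutants. CMCT-positive sites are probably accessible pseudouridines, while negative sites remain structural candidates. The mechanism is unproven and findings vary, so her own test must guide the shortlist.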